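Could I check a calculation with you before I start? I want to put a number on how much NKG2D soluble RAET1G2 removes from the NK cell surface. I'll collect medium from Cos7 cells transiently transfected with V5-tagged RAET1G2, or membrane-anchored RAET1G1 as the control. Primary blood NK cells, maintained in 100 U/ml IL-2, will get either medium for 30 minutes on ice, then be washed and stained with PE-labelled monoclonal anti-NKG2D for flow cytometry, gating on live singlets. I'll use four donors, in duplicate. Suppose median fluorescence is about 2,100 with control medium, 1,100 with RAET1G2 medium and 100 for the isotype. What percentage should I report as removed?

Subtracting the isotype gives 1,000 against 2,000, so at first sight you have removed 50%. But how would the receptor have left? Endocytosis essentially stops on ice, and shedding should be minimal too. Binding still happens, though, and RAET1G2 that survives the cold wash could block your antibody if their sites overlap. That could account for the whole drop. Your RAET1G1 medium won't control for it, because that ligand stays mostly on the Cos7 cells.

To measure removal, I'd compare ice with 37 °C over a few hours, using both media. Then I'd stain with an antibody you have confirmed doesn't compete with the ligand, or strip bound ligand with a brief acid wash, checking that this restores staining in the ice sample. Anti-V5 staining would show whether ligand is sitting on the surface. Any loss that remains in the warm sample could then count as removal.

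From the present design, report a 50% reduction in anti-NKG2D staining, most likely from masking. The amount actually removed is probably close to zero.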